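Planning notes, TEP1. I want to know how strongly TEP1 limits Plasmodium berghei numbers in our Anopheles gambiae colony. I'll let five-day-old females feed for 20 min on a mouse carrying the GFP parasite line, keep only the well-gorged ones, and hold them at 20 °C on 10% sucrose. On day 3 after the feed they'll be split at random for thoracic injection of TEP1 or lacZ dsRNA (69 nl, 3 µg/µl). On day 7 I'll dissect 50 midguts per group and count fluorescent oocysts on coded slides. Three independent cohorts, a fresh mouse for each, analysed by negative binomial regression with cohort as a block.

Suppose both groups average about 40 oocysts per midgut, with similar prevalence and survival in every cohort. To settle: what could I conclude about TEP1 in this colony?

Let's put each step on the parasite's timeline. At 20 °C, ookinetes cross the midgut about a day after the feed. TEP1 binds them as they meet the hemolymph, and most killing is finished by about 48 hours. Survivors become oocysts, which are largely resistant to it. We inject on day 3 and need another day or more to deplete the protein, so both groups had normal TEP1 when it mattered. The dead parasites have lost their GFP and never enter our count.

Could incomplete silencing explain the match? It can shrink an effect, but even perfect silencing here would not restore dead ookinetes. The needle, anesthesia and dsRNA load may also provoke stress or wound responses, but the lacZ group shares those, and they arrive after oocyst numbers are largely set.

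So we would expect about 40 in both groups even if TEP1 killed most invading parasites. We can conclude only that injection on day 3 did not change day 7 counts. To measure TEP1's effect, we should inject three to four days before the infectious feed, confirm depletion in hemolymph at feeding, and feed both groups on the same mouse. We would then expect more oocysts after knockdown, plausibly severalfold.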